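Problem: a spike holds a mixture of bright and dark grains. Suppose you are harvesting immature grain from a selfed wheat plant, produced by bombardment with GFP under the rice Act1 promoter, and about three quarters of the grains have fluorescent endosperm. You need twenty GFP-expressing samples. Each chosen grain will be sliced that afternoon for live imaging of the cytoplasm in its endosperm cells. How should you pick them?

Fluorescence demonstrates expression only in the tissue where you see it. That matters when bombarded wheat is sorted to obtain expressing plants, because a grain with glowing endosperm can produce a dark seedling. Your samples are endosperm slices, so the tissue you score is the tissue you will use, and a germination test would add nothing. The mixture on the spike is what ordinary segregation gives. View the grains beside wild-type grains of the same age at fixed settings, take twenty whose endosperm is clearly brighter than the controls, and slice them.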